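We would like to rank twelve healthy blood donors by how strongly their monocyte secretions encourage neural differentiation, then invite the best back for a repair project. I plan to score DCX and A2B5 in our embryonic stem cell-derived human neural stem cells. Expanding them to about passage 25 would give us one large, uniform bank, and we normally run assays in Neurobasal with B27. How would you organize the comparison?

Most people would standardize on the big bank and the house medium, then sort donors by marker percentage. That risks ranking well-to-well noise. In one such line, and perhaps yours, healthy-donor monocyte secretions raise neither marker in Neurobasal/B27, although proliferation declines. Both markers rise in KnockOut DMEM/F-12/B27. Even there, cells at passages 20–30 show the DCX increase without the A2B5 increase.

Bank your cells early enough to assay below passage 10. For each donor, condition serum-free KnockOut DMEM/F-12 containing 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic for 48 hours, using 2 × 10^5 CD14+ cells per 200 µl and no EGF or FGF2.

Dose at 5%, 12.5% and 25% for eight days, renewing 80% of the medium halfway through. Score each donor's early marker increase over matched cell-free medium, and inspect absolute counts so that a supernatant cannot win by killing unstained cells. If everyone looks inactive, test both bases with a known inducer and check monocyte viability.

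Choose your returning donors from the early bank assayed in KnockOut DMEM/F-12 with 2% B27.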